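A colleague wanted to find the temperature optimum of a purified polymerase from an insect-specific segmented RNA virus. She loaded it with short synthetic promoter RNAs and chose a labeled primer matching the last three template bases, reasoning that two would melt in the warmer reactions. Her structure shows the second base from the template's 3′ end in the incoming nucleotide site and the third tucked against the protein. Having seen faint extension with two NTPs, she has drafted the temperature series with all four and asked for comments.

Choosing the more stable duplex is customary, but it assumes that every template base is free to pair. Here base 3 is held away, so her primer probably seats badly. The NTP matching base 2 may outcompete it and erase the band, even without making unprimed RNA. She should start with two matches, ending opposite the base in the incoming nucleotide site. Because the evidence comes from another enzyme, she should first run both primers without that NTP, with it, and with all four, keeping whichever still extends in the complete mix.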